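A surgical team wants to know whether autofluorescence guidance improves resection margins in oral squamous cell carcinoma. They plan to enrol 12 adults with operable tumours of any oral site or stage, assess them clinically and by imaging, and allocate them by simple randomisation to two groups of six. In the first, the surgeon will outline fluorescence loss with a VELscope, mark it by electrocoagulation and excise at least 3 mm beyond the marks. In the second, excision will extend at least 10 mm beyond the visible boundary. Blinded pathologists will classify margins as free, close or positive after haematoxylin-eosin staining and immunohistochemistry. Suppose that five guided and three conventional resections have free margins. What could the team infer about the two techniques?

Five of six against three of six is 83% against 50%, but I notice that the gap is only two patients. Fisher's exact test gives a two-sided p of about 0.55, compatible with substantial benefit, no difference or some harm.

Could case mix supply those two patients? With any site or stage eligible, it easily could. If four of the twelve tumours were deeply invasive or hard to reach, randomisation would put at least three in one arm about 55% of the time. Such tumours often fail at the deep margin, which surface fluorescence cannot see. Blinded pathology cannot correct that imbalance, and twelve patients are too few for credible adjustment.

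I also wonder about the different cutting rules. Three millimetres beyond the fluorescence boundary gives a wider excision only where that boundary lies more than 7 mm outside the visible tumour. The comparison therefore concerns two whole strategies, and cannot isolate fluorescence from excision width.

I would infer that guided resection is feasible, but neither superiority nor equivalence. The apparent advantage could readily come from easier tumours landing in the guided arm. The team should report site, stage, invasion depth and mucosal and deep margins for each patient, then plan a larger trial stratified by site and stage.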